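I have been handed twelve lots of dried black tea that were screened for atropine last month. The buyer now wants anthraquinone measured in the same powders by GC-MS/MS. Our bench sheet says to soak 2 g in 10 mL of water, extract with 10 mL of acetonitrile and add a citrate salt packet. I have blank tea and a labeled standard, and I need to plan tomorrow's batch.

Each peak will come from material that leaves the leaf and then enters the acetonitrile when the salts split the liquid. Soaking helps the first step by swelling the tissue. Could it hurt the second?

It can for atropine and scopolamine. Those bases are almost entirely protonated near pH 5, and wetting the tea lowers their signal, probably because they go out with the bottom layer. For them I would begin with acetonitrile alone.

Tomorrow's target, though, is anthraquinone. It has no amine, stays neutral in this buffer and strongly prefers the organic phase. Nothing here calls for dropping the soak.

I will follow the sheet. I will add the labeled standard to 2 g of tea, soak it in 10 mL of water, and shake with 10 mL of acetonitrile. Then I will add the packet, shake again, centrifuge and take the upper layer through our normal cleanup. A blank, a recovery spike and matrix-matched calibrants will accompany the twelve lots as usual.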